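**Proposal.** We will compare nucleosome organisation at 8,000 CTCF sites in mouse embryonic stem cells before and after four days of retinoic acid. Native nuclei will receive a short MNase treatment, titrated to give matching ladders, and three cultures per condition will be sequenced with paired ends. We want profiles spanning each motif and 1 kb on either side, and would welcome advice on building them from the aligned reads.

**Review.** Unequal digestion is the usual objection to such comparisons, but your titration addresses it. My concern is that only length will tell you what protected each fragment. Unlike objects that coincide on a single scale get pooled, and the familiar one takes the credit. On blots of infected macrophage-like cells, for example, gasdermin D can give two nearly equal fragments, only one matching the pore-forming form, so measuring them together exaggerates activation.

Your second species could be bound CTCF with its partners, the probable source of some motif-centred fragments of about 122–137 bp. Their upper tail can enter a conventional 130–200 bp window, so a decline in binding might be reported as nucleosome eviction.

Laboratories disagree about this particle, so begin by plotting fragment length against midpoint position in your more strongly bound condition. Start with 162–188 bp for flanking nucleosomes, raising the minimum if the central cluster extends that far. Leave out 138–161 bp, even though that sacrifices the 147 bp class, and give 122–137 bp its own profile. Use identical limits in both conditions. The central class may also contain fragile nucleosomes, so before naming it or claiming CTCF loss, run CTCF ChIP in each condition and H3 ChIP at two digestion strengths.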